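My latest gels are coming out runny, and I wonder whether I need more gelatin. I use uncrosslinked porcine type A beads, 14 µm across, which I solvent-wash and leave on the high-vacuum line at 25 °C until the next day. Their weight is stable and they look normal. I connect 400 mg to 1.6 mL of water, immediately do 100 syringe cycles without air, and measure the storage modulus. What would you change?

Change the drying before the concentration. High vacuum slows water uptake even without heat, so you are probably shearing beads before their surfaces can bond.

Let your present powder stand in its water for 60 minutes, then mix exactly as before. Compare three such samples with three unsoaked ones. If stiffness recovers, slow hydration was responsible.

For immediate use, dry the next batch in a thin, ventilated layer for 24 hours at atmospheric pressure, 25 °C and about 25% relative humidity. Keep it off the pump entirely, and check that it absorbs a 20 µL droplet in about a second.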